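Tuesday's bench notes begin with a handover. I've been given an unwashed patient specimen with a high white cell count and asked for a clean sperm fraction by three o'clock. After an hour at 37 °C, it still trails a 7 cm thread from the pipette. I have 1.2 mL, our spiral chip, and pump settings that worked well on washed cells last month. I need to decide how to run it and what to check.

Ordinarily I'd dilute 50-fold, run once, and check sperm recovery, but in semen this thick, most leukocyte-sized particles could exit alongside perfectly focused sperm. I'll make 60 mL and plan four passes at the existing settings, reloading only the outer output. The first couple should mostly condition the fluid, perhaps by breaking up gel, so I won't quit over poor early removal. That expectation rests on sparse bead evidence, so I'll count actual leukocytes every round and check that they return inward. If they never do, I'll dilute further or prewash.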